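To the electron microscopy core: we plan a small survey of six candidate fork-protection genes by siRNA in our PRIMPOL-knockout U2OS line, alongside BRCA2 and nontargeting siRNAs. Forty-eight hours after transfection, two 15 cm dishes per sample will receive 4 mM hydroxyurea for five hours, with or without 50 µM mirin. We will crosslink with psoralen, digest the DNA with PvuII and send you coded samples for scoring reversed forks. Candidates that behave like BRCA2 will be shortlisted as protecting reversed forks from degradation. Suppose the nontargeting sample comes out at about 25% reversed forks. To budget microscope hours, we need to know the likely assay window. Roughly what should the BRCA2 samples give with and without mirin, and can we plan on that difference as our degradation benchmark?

We are counting reversed forks that survive until crosslinking, so the percentage reflects both formation and destruction. A brief, mild hydroxyurea treatment would allow reversal with little degradation, while a very long one would collapse forks even in controls. Five hours at 4 mM is in the usual range for degrading unprotected forks, and 25% in our control would show that we have plenty to lose.

Could the PRIMPOL knockout change that? Repriming competes with reversal, so removing it should, if anything, send more forks toward reversal, and MRE11 does not need PRIMPOL to attack a regressed arm. Could strong BRCA2 depletion prevent reversal altogether? That would be a concern for RAD51 itself, but BRCA2 is largely dispensable for forming reversed forks and is needed to stabilize RAD51 on them. We should therefore see a loss that nuclease inhibition can prevent.

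Next we consider mirin. Too little leaves MRE11 active, while too much disturbs replication and signaling, but 50 µM for a few hours is a standard working exposure, and our nontargeting sample with mirin would reveal a baseline shift. Other nucleases may leave the rescue incomplete. Forty-eight hours normally gives adequate knockdown, and psoralen and PvuII are routine preparation applied equally to all samples. A candidate needed for reversal itself should stay low with mirin, so the design already separates that case.

Nothing here overturns the usual expectation of roughly a halving. We can estimate 10 to 15% reversed forks for BRCA2 without mirin and 20 to 25% with it. Counting noise matters at that scale, since comparing 12% with 24% gives a standard error of about 5.4 percentage points at 100 forks each and 3.8 at 200.

With good confidence in the direction and moderate confidence in the size, we can adopt a window of about 10 to 15 points as our benchmark and budget roughly 200 to 300 forks per condition across replicates.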